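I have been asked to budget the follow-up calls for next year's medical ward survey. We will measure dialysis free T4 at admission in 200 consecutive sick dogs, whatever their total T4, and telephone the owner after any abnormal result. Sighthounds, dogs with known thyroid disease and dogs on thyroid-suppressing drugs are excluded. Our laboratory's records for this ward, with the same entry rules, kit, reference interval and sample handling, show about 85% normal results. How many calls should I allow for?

I should use the laboratory's 85% and budget for about 30 calls, since 200 × 0.15 = 30.

Before sending that off, I want to be sure the denominator fits. A figure for all sick dogs misleads when it is applied only to those with low total T4. Dogs with normal total T4 almost always have normal free T4, so they lift the average. For the low total T4 subgroup, without local data, I would have to allow for anything from about 40% to nearly all being normal.

But we are enrolling dogs whatever their total T4, under the rules that produced the records. The overall proportion is the very quantity I need. A change of kit or laboratory could also shift it greatly, and neither is changing. The ordinary calculation stands, so these are my steps.

1. I will allow for chance. The binomial standard deviation is √(200 × 0.15 × 0.85), or about 5, so roughly 20 to 40 calls would be unsurprising. I will reserve time for a little over 40, since the 85% is itself an estimate.

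2. I will take one admission sample per dog and keep to our laboratory and usual handling, with no more than one thaw.

3. I will explain on each call that low free T4 during illness does not establish hypothyroidism. Dogs that recover from acute illness can be retested two to four weeks after discharge.

4. I will compare the running tally with the budget after the first quarter. Experience is mixed between laboratories, and this is a cheap check that our own figure still holds.

5. I will report the final proportion with an exact binomial interval, labelled as applying to all eligible ward admissions.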